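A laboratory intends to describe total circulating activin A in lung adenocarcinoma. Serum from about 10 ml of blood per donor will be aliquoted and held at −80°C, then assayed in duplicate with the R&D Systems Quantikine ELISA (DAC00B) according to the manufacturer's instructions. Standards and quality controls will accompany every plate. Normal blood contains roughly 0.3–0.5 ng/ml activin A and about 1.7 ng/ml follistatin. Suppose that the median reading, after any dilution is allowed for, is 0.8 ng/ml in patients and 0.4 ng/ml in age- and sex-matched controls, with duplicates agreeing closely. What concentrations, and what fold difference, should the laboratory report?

My first question is whether follistatin could hide enough activin A to make these readings something other than total. At about 26 kDa, 0.4 ng/ml activin A is roughly 15 pM, and 0.8 ng/ml is roughly 30 pM. Follistatin, at around 35 kDa, comes to roughly 50 pM. Two follistatins bind each activin dimer, giving a capacity near 25 pM. Binding is tight and slow to reverse, so I expect much of the activin to be complexed, and simple dilution would not reliably free it.

That would matter if the assay saw only free activin, especially as patients could exceed the binding capacity. However, my understanding is that this kit measures follistatin-bound as well as free activin A under its specified assay conditions. The numbers support that. With enough follistatin to bind most control activin, a free-only assay should read well below the normal range, yet the controls sit in the middle of it at 0.4 ng/ml. To erase the difference, half the control activin would have to be hidden while none was hidden in patients, and I see no sign of that.

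Could the signal saturate instead? The standard curve extends to about 1 ng/ml, so both medians fit even undiluted, and higher individual samples can be diluted and rerun.

I would report median total serum activin A as 0.8 ng/ml (800 pg/ml) in patients and 0.4 ng/ml (400 pg/ml) in controls, a twofold difference, naming the kit and applying no correction for follistatin.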